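How can something matter greatly and make no visible difference? Wheat that lacks a zinc storage protein sets no grain whether or not zinc is added to its compost. Zinc is nevertheless the culprit, because plain compost contains enough to sterilise its flowers.

Similarly, mice with a mutation that boosts the immune signal IL-18 can show ordinary intestinal levels. Their gut bacteria induce that signal anyway, probably obscuring a difference that germ-free housing can expose. Both baselines already include what is being tested.

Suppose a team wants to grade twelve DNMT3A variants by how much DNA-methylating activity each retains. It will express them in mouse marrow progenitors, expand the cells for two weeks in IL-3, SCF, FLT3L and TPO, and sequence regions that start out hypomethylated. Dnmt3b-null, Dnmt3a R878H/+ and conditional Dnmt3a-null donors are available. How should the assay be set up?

Two of those hosts resemble the compost and the colonised gut, since they already contain working DNMT3A. Against fresh marrow, a dead variant could look active. Against cultured controls, a weak one could disappear.

Dnmt3b-null and R878H/+ cells both partly remethylate with empty vector, probably because the culture sustains their DNMT3A production. Dnmt3a-null cells stay nearly level, leaving the most room to see rescue, so use them. Grade each variant on a scale running from empty vector to wild-type DNMT3A, all harvested together. If the null controls do gain methylation, check sequencing coverage over the deleted exons for cells that escaped deletion.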